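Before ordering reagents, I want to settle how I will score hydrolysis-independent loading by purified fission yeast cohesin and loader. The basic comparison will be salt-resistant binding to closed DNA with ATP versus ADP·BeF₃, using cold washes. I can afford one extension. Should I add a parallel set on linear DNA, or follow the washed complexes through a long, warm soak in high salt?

What I need is a treatment that an unfinished complex fails and a finished one passes. Under ADP·BeF₃, cohesin and loader reach a gripping state that already surrounds DNA, although the DNA lies outside the main ring. Cold salt leaves it on closed DNA, so my basic comparison would suggest that hydrolysis is optional.

Linear DNA is unlikely to help me. Both states come off it in high salt, and I would learn only that something encloses the DNA.

The soak does discriminate. The gripping state is gone after 60 minutes at 32°C in high salt, and the ATP product is still there. I will copy that time and temperature together, with 500 mM NaCl as my opening choice of salt.

Each washed reaction, including one without nucleotide, gets divided among an immediate reading, the soak and an hour in the same buffer on ice. If the blocked signal drops on ice too, time in salt is enough. I am choosing the soak, with the ATP reaction treated identically beside it.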